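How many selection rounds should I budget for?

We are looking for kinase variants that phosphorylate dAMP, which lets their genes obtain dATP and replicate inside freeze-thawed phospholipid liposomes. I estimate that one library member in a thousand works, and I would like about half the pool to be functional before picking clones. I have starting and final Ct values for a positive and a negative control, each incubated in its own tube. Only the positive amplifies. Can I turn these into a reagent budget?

A budget based on those tubes will probably contain too few rounds. Your negative control had no source of dATP. During selection it will sit among producers, whose nucleotides can reach other liposomes in spite of being charged. This happens even with single-template loading, so you need to limit the exchange and measure enrichment while it is occurring.

1. Prepare a less permeable membrane of DOPC, DOPE, DOPG, 18:1 cardiolipin and cholesterol in a 35:25.2:8.4:1.4:30 molar ratio. Carry your cholesterol-free membrane alongside it.

2. Package each control independently, so that no liposome starts with both. Once the final thaw is over, incubate replicates of each population alone and of an equal mixture, all with DNase in the outer solution.

3. Use control-specific primers to obtain A = E^(Ct_start − Ct_end), where E is the per-cycle multiplication factor. Any reproducible rise in the negative's A on mixing signals cross-feeding. Your planning figure is S = A_positive/A_negative from the mixture.

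4. Take the membrane with the larger S, as long as you can recover enough positive DNA. If the negative still gains a lot, try diluting or sequestering the product outside, then remeasure.

5. Verify S using DNA pooled before packaging. If it shrinks, co-encapsulation is the suspect, so lower the DNA concentration and use the rechecked value.

6. Calculate rounds as n = ln(target ratio/starting ratio)/ln(S), rounding up. Going from about 1:1,000 to 1:1 gives n = ln(1,000)/ln(S).

As a purely arithmetical example, S = 2 requires ten rounds, whereas S = 4 requires five. A doubling is about what cholesterol may offer, which is why the membrane deserves attention first.

Leave room for a spare round. Enrichment can shift as the pool changes, and cholesterol does not abolish sharing. Support for the 30% figure is narrow, so trust your own side-by-side measurement.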